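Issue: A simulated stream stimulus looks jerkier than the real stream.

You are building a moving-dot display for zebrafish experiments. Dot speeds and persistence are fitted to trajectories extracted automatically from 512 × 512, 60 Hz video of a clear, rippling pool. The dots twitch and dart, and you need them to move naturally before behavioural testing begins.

The source video contains no distinct objects. Given only similar, shifting ripples, even default Kanade-Lucas-Tomasi tracking can produce false leaps, which your dots then inherit. Extract the trajectories again, widening the window to about 129 × 129 pixels instead of narrowing it, and using one pyramid level. Matches then rely on many ripples and remain nearby. Loosen the forward-backward cutoff to around 8 pixels, or most trajectories may be lost. These settings are only lightly tested, so confirm on the video that the leaps are gone before refitting the stimulus.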